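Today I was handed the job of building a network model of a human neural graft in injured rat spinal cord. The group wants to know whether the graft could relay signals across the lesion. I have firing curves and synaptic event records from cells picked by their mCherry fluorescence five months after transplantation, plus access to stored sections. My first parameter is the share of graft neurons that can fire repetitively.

I could copy that share from the recordings, but a cell had to be red to get recorded. Progenitors can silence a transgene on becoming neurons, and a safe harbor insertion is no guarantee. If the mature ones went dark, my simulated relay might fail simply because I filled it with immature cells. There is too little evidence to borrow a correction factor.

So I need a count first. I will have sections stained for STEM121 and NeuN, select human neurons with mCherry turned off, and only then score native red signal against what is targetable in living slices. That gives me f per rat. DCX staining will help show whether visibility favors younger cells.

Calling the recorded share v, I will run the model at f × v and at f × v + 1 − f, and at values between, allowing for sampling error too. If the verdict changes, I need recordings from dye-filled dark cells later confirmed as human. I must not simply assume they are mature, because human neurons develop slowly.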